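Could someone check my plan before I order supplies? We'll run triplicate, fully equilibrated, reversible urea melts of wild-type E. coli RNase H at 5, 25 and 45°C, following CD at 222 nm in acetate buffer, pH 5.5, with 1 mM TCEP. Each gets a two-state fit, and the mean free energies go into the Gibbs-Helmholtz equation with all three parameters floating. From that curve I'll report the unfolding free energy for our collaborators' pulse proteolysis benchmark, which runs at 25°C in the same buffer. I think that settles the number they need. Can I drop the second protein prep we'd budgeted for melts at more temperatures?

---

Three temperatures and three floating parameters leave no residual degrees of freedom, so the curve will pass through your three means whether or not the model is right. A perfect fit will tell you nothing, and the melting temperature, enthalpy and heat capacity change could be poorly determined. Does that affect the number you need, though? Your collaborators work at 25°C, where you measure directly in their buffer. The curve will simply return that mean, and errors at 5 or 45°C cannot pull it away.

So what matters is whether the 25°C melts could mislead. RNase H has a partly folded intermediate, and a hidden intermediate can make a two-state fit underestimate stability. For the wild type at pH 5.5, however, it is sparsely populated at equilibrium, and two-state treatment of the CD transition is a good approximation. The acid state belongs to much lower pH. Oxidation of the free cysteines could distort the transition, but you have TCEP, and the reversibility and full equilibration you specify argue against aggregation or kinetic lag.

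The linear extrapolation to zero urea adds uncertainty through the m-value, but melts at other temperatures would do little to reduce it. Pulse proteolysis also normally converts a urea midpoint to a free energy using the same linear model, so the comparison is appropriate.

Yes, I am confident you can drop the second prep and run the plan. Report the 25°C free energy with its uncertainty from the triplicates, along with the midpoint and m-value. More temperatures would earn their cost only if someone needed the thermal parameters themselves.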